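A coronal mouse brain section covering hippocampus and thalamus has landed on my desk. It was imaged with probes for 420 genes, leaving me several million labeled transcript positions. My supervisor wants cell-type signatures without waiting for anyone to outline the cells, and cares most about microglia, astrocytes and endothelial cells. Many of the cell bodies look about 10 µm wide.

What does a bin need to contain? For independent component analysis, it needs enough molecules that microglial genes fluctuate together. It need not contain only microglia. A 10 µm grid would look pure largely by being nearly empty, and I could get many components that each describe one gene. I will begin at 40 µm, where scattered types can still separate from anatomical regions.

To settle it, I will also try 10, 20, 30, 60 and 90 µm. Every run gets a five-transcript minimum, sctransform on the full panel and FastICA with 100 components. I will flip components so their largest absolute weight is positive and keep those whose kurtosis exceeds 3.

Then comes the part I must not skip. For each component, I calculate z = (loading − mean)/SD and tally genes with |z| ≥ 3. I plot how often that tally is one, and how often it is three or fewer, at each width. I want to be safely above the surge while still resolving hippocampal subfields. Each of my three target types should then show several matching markers and a plausible map.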